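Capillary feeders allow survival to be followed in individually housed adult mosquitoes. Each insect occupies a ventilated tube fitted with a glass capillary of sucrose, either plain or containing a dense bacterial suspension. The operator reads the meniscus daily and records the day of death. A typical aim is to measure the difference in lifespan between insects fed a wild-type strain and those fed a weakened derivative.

Fit each tube with a second capillary containing sterile water, far enough from the first that the liquids cannot mix, and keep it filled throughout. With a single capillary, lifespan reflects both infection and the absence of clean water. Meniscus readings cannot show how much water an infected insect needs, and plain-sucrose controls escape the problem because their food is itself a clean drink.

The penalty can be very unequal. Hosts of a weakened strain may lose more than a week while hosts of the wild type lose only days, leaving the order correct but the difference much too small. These magnitudes have limited support and come from cotton feeders, so measure them in your own apparatus.

To do so, assign insects from one cohort to tubes with and without water for every treatment, including controls. Calculate the water effect as median survival with water minus median survival without, and test the strain-by-water interaction. Compare gut counts in spare insects, since water may also lower exposure. Present the arrangements separately. If tubes suffice for only one, supply water.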